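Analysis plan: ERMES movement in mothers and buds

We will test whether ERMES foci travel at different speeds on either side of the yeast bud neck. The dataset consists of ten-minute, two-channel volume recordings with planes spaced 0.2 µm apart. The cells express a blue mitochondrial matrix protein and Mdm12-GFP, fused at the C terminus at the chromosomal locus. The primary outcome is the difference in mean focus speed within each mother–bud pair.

Standard tracking will be used. Had the label been on the C terminus of Mmm1, roughly every fourth cell could have contributed spots unconnected to mitochondria or the remaining subunits. These recordings use Mdm12 with a matrix label, so that concern requires no additional control.

We will link foci between frames, confirm that they stay alongside mitochondria, and include new foci once they have lasted a minute. Speed will equal path length divided by elapsed time. We will average speeds within each compartment and summarize the paired differences by culture.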